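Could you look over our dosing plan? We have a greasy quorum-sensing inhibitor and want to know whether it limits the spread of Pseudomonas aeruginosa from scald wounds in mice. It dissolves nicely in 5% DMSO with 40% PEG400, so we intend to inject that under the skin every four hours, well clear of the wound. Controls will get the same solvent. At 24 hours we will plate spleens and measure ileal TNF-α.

A quick run could wrongly declare your inhibitor useless. PEG400 at 40% stops P. aeruginosa growing, and your mixture can lower spleen counts and inflammation even from a distant site. Solvent controls cannot recover the benefit when little disease remains to treat.

Choose for inactivity before solubility. Try dry compound in 10–20% w/v aqueous sulfobutylether-β-cyclodextrin. Animal evidence comes from one model, so check any vehicle yourself with growth curves and an infected pilot against equal-volume saline, on your schedule. Accept only shifts well below the expected drug effect, and keep both controls.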